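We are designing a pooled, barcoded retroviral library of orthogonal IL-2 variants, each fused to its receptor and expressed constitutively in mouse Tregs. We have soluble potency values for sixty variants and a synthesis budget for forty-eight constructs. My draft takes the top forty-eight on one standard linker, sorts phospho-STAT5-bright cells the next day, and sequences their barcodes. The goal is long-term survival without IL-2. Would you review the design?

Spend those slots on twelve ligands crossed with four linkers, covering the full potency range and including your weakest selective variants. Your cutoff could discard the winner: as receptor fusions, feeble ligands can maintain cells while potent ones scarcely signal. Few variants support that observation, so retain strong ones too. Use both glycine-serine and CD25-derived linkers that span the modeled distance, because ligands differ in which they tolerate.

Replace the early sort with selection for persistence, since one bright reading can pass a construct that cannot sustain growth. Transduce at low multiplicity, spike in a receptor-only control, and split into fed and cytokine-free arms. For each barcode, divide its frequency on withdrawal day five by its frequency on day one, then normalize to the control.

Retest leaders individually, because fusions can stimulate neighbors in a pool. Measure phospho-STAT5 at 15–18 hours and day three in transduced and untransduced cells, and confirm reporter enrichment, Bcl-2 and dye dilution. Finally, check native cytokine responses and plan Treg-restricted expression.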